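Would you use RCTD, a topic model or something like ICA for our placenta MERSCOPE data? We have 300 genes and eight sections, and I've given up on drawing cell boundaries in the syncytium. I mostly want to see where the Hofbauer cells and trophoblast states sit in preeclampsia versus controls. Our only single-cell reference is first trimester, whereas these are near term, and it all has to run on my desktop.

I'd use a topic model. It needs neither boundaries nor a reference, and its proportions suit bins that mix syncytium with villous core. RCTD would force near-term trophoblast into first-trimester profiles and could hide the disease states you want, though it's worth revisiting for broad lineages with a public term reference. Choose single-nucleus data for that, since dissociation loses most syncytium. ICA is a quick cross-check, but its signed scores are harder to read as abundance. If you try it, start nearer 40 µm, since sparse, cell-sized bins can give single-gene components, and go smaller only while most components still have several contributing genes.

For a first run of the topic model, I'd do the following:

- Remove blanks and count transcripts in 15 to 20 µm bins, dropping those below about 20 counts to exclude intervillous space.
- Sample about 25,000 bins per section and fit one shared model with scikit-learn's online LDA on raw counts. A sparse matrix this size fits comfortably in 16 GB of RAM.
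- Try 10, 15 and 20 topics with three seeds each, keep the smallest stable model that resolves your populations, and then score each section separately.
- Annotate with whichever markers you have: CD163, FOLR2 and F13A1 for Hofbauer cells, CYP19A1 and CGA for syncytium, PEG10 and TP63 for cytotrophoblast, and HLA-G for extravillous trophoblast. Look for FLT1, LEP and HTRA4 in preeclampsia-associated states.

If Hofbauer cells stay mixed with stroma, refit on villous core bins alone, or try FICTURE for finer maps. Check that they lie inside villi, since maternal macrophages share many markers.

Compare groups using one summary per placenta, such as Hofbauer abundance per villous area or the stressed fraction of syncytium. With eight sections at most representing eight patients, this will be exploratory, and gestational age, labor and run batch can all mimic disease effects. Before trusting a topic, plot its top genes as raw transcripts and confirm that it appears in more than one placenta.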